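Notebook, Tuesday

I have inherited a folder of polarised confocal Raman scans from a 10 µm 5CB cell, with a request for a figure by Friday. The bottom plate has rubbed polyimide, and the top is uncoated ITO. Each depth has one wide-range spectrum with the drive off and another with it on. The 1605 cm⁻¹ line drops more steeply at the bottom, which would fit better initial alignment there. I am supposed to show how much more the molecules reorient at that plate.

The alignment story is tempting, but I haven't yet shown that the molecules explain the gap. Turning the director changes the refractive index that the beam passes through, so my off and on spectra have different focal volumes. The bottom measurement looks through more switched material than the top. Optics alone could produce most of this pattern.

I need something in each spectrum that follows the focus and ignores orientation, and the 5CB line at 625 cm⁻¹ should do. I'll check that it stays flat when I rotate the polarisation on a uniform, untwisted cell, since otherwise the correction fails.

Then I'll call that line N and the 1605 cm⁻¹ line S, and plot R = (S_off/N_off)/(S_on/N_on) against depth, including N's noise in the error bars. Plotting N_off/N_on underneath will show the optical contribution.

If the plates still differ in R, I can claim different reorientation. If they agree, the raw gap was optical, though I can't exclude a thin anchored skin. Whether the bottom starts better ordered is a separate question for field-off S/N.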